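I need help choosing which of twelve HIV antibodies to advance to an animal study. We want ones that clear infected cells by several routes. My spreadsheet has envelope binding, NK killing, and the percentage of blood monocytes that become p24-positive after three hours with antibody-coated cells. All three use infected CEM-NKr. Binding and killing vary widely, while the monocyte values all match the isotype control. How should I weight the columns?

Give the monocyte column no weight yet, and remeasure it before choosing. Its flatness may reflect the target. CEM-NKr cells can be bound and killed, yet they are bigger than monocytes and probably too bulky to swallow. Ranking now could eliminate your best antibody for phagocytosis.

First, prepare activated primary CD4+ T cells, which are small enough to engulf. Use them on day three or four of infection, when 10–40% p24 positivity is adequate.

Next, expose 30,000 per well to each candidate at 0.05–1 µg/mL for half an hour at 37°C, then to 90,000 labeled monocytes for three hours. Stain surface CD3 to reveal attached cells and intracellular p24 to detect uptake, gating against wells without antibody. Subtract the matched isotype's percentage of p24-positive monocytes from each candidate's.

Findings on this line are inconsistent across labs, so test my explanation by running it alongside with the same monocytes. If candidates separate only on primary targets, replace the old column. Then favor those active in both killing and uptake.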